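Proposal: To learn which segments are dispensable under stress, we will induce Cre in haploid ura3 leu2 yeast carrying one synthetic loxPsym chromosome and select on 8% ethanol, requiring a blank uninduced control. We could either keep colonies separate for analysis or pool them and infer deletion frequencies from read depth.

Review: The population is measured only after growing through an injury, which tends to enrich members that evaded it. Sick yeast mutants can similarly regain a missing protein, possibly through selected suppressors, and mislead a genetic test. Here, cells that avoided recombination are probably favoured. Their intact chromosomes would dilute every deletion in a pool, making dispensable segments look necessary.

Keep the colonies separate. The blank control doesn't certify them, and treating all as rearranged can overstate that fraction two- to fourfold. Add a Cre-invertible Ura+ to Leu+ reporter, and select for ethanol tolerance and growth without leucine together. Then genotype random isolates with primers flanking loxPsym sites, sequence some PCR negatives, and calculate deletion frequencies among the isolates shown to be rearranged.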